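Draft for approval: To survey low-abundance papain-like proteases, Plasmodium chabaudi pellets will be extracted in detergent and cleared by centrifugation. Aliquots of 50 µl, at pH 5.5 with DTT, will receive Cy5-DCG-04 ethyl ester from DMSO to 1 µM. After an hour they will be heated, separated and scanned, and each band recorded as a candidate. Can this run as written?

Comments: The draft carries a reagent adapted for cell entry into a tube with no intact cells. Adaptations of this sort are normally reversed by enzymes after uptake, and a lysate may not reverse them well.

The ester may therefore persist, covering a carboxylate that probably helps align the probe in its targets. With so little protease present, most recorded candidates could be nonspecific, and genuine faint ones could be obscured. Making the free acid beforehand can improve specificity, so please revise as follows.

1. Just before labelling, mix 1 µl of 1 mM probe, 8 µl of water and 1 µl of 100 mM NaOH, giving 10 mM NaOH and 10% DMSO.
2. Leave this for one hour at room temperature in darkness, without extending the time.
3. Meanwhile, preincubate a control aliquot with 10 µM E-64 for 30 minutes.
4. Add 0.5 µl of hydrolysed probe to each aliquot, and continue as drafted.
5. Record a candidate only where E-64 suppresses the band labelled by the acid.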